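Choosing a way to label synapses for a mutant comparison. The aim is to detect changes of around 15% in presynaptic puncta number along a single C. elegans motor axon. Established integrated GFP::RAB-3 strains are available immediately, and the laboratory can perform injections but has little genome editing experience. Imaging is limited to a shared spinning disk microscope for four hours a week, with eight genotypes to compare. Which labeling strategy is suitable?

I would use an established integrated GFP::RAB-3 strain, choosing one in which your axon is resolved on its own, such as a DA9 marker. Animal variability and microscope time will limit you more than the label. Cross the same insertion into all eight genotypes, checking first that it is not closely linked to your mutations.

Pilot about 15 wild types to measure the variability. If the standard deviation is 15% of the mean, about 25 to 30 animals per genotype gives 80% power, allowing for seven comparisons with the control. At 20%, you need nearer 45. At four minutes per animal, expect four to six weeks of imaging.

Image synchronized L4s at 60x or 100x with 0.3 µm steps and fixed, nonsaturating settings. Mount them just before your slot, spread genotypes across sessions, and always include controls. Count blind between fixed landmarks, recording axon length and intensity too, since dimmer or merged puncta can masquerade as lost synapses.

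RAB-3 reports vesicle clusters, so confirm hits with an active zone marker such as CLA-1 or SYD-2. Start with one of those if your mutants affect vesicle transport. Endogenous, cell-specific tagging is worthwhile if overexpression proves troublesome, but request existing strains before making your own. Avoid extrachromosomal arrays for counting, because their variability could swamp a 15% change.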